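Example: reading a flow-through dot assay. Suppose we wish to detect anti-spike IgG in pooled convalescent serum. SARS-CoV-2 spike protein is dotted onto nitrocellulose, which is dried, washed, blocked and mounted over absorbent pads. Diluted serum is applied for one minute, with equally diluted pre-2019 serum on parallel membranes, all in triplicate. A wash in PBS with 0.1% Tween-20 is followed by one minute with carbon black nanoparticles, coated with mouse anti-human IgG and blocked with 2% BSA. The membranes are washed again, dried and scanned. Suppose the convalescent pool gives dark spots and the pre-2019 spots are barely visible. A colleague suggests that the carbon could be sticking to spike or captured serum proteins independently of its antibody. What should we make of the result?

Bare carbon adsorbs proteins readily, so the suggestion is reasonable in principle. We can weigh it by asking what the particles would have to stick to in order to give this pattern.

If they stuck to spike itself, they would also darken the pre-2019 spots, which carry the same antigen and received the same conjugate and washes. The same is true if they stuck to ordinary serum proteins retained on the spot, since both sera were equally diluted. Those spots are barely visible, so these two routes together contribute very little.

That leaves a protein that is captured by spike from convalescent serum but not from pre-2019 serum. The obvious candidates are anti-spike antibodies, of which IgG is normally the major class in convalescence. For the reading to be wrong, the particles would have to bind something else, such as IgM or IgA, strongly enough to make a dark spot while their anti-IgG found almost nothing. Yet their surface is already occupied by antibody and BSA, contact lasts only a minute, and a detergent wash works against weak adhesion. Nothing here makes such selective sticking likely.

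The dark spots are therefore best explained by the intended sandwich of spike, human IgG and anti-IgG-coated carbon. The convalescent pool contains anti-spike IgG, and the faint pre-2019 spots represent the background of the assay.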